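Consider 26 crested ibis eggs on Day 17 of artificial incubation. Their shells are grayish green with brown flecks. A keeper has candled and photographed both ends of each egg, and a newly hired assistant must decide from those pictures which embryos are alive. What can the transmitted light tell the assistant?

Light reaches the camera through the shell, so flecks are superimposed on everything inside. Fine vessels and blood rings can disappear, which makes missing vessels weak evidence of death.

Broad contrasts survive better. Air transmits light well, and living contents meet it along a clean edge that decomposition blurs. Infertile eggs also lack this edge.

Hence, at the blunt end, score a sharp air-cell boundary as probably alive and, after about Day 12, a blurred one as probably dead or infertile. Evidence remains thin, so check against hatching and obtain expert candling before discarding.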